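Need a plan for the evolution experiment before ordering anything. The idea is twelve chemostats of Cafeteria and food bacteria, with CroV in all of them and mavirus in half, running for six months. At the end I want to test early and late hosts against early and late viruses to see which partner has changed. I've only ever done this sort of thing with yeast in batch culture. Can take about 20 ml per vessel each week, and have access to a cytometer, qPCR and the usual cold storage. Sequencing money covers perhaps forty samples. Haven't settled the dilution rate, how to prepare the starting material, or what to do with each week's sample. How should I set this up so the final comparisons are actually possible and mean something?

Build it around a revivable archive. Free mavirus may not survive freezing, so also freeze it integrated in host cells. Pilot first, because CroV can wipe out the host, and prove that all three partners survive storage.

- Start with one host clone lacking inducible virophages, one bacterial stock and viruses purified by limiting dilution. Archive all the ancestors.
- Try 300 ml vessels at 0.3 volumes daily, randomise treatments and stabilise before infecting. If hosts crash, feed from an uninfected upstream vessel, accepting weaker host evolution.
- Each week, use 2 ml for cytometry and qPCR, 8 ml for virus stocks, 5 ml for pellets and 5 ml for slow freezing in 5 to 10% DMSO, then nitrogen. Refrigerate viruses, renewing CroV every few months, and freeze backups with cryoprotectant.
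- Monthly, isolate and freeze virus-free host clones, since infected samples may die on revival. Screen for integrated mavirus, which can itself protect host populations.
- Recover mavirus through 0.1 µm filters, and mavirus-free CroV by limiting dilution.
- At key time points, add fresh CroV-free mavirus to ancestral hosts for a week, clone from cultures with 0.1 to 0.3 copies per genome and freeze several qPCR-positive lines, since each usually captures one variant.

Finally, induce those lines with CroV at MOI 0.01 to 0.1. Regrow viruses once on the ancestral host, mavirus at MOI 0.01 or lower with CroV at 0.1, and cross early and late partners within each vessel, using matched infectious doses, ancestral bacteria and uninfected controls. Test CroV with and without mavirus, measuring host survival and virus yield. Vessels are your replicates.

Sequence four ancestral samples and three time points per vessel, chosen after the assays.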